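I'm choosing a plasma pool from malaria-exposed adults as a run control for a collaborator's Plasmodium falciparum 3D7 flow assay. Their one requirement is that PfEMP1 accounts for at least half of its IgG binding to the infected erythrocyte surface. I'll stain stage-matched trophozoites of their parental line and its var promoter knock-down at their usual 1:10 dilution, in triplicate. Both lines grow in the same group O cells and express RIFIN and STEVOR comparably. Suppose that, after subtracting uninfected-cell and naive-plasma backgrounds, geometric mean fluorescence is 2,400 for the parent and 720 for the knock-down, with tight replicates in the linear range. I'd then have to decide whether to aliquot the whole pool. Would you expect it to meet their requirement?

Start with the two corrected signals. The parent gives 2,400 and the knock-down gives 720, so suppressing PfEMP1 removes 1,680 units, or 70 percent of the binding. On its face, that comfortably meets a requirement of one half.

For the pool to fall short in reality, other antigens would have to contribute more than 1,200 units on the parent while contributing at most 720 on the knock-down. In other words, the knock-down would need to have lost over 40 percent of its other surface binding as a side effect. That is the most plausible way for a carefully performed comparison to mislead, so consider what could cause it.

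Reduced RIFIN or STEVOR would be the first candidate, but their expression is comparable. Younger parasites could display less antigen, but you are matching stages. Blood group antibodies should not distinguish lines grown in the same group O cells, and you have subtracted the relevant backgrounds. A broad defect in surface export is conceivable, but silencing var transcription does not itself disable that machinery, and nothing here suggests so large a loss.

What if the knock-down is incomplete? Then some of the remaining 720 units are still due to PfEMP1, and 70 percent underestimates its share. Likewise, if removing PfEMP1 uncovers other targets, the subtraction is conservative. Neither possibility threatens your decision.

Tight replicates in the linear range make noise or detector saturation poor explanations for a twenty-point margin. Geometric means do not divide perfectly into additive contributions, so I would treat the percentage as approximate. The share could also change with dilution, but you are measuring at the same 1:10 dilution and in the same parental line that your collaborator uses.

With those results, I would expect the pool to meet their requirement, and I would aliquot all of it into single-use volumes without further testing. Describe it as showing about 70 percent PfEMP1-dependent surface IgG binding on their 3D7 line at 1:10. I am quite confident in that decision.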